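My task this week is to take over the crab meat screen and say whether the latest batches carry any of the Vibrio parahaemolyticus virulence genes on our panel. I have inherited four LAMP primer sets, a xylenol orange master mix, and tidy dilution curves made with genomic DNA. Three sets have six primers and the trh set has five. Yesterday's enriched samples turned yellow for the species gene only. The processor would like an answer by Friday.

What would a weak positive look like here? It could look just like a negative, with DNA made but too little acid released to turn the dye. The genomic DNA curves cannot tell me whether crab extract pushes one set into that state. I would watch trh, since a missing loop primer can slow amplification, though that link to colour failure is unproven.

For Friday, what matters is repeating all the negative targets by buffered LAMP or qPCR. A gel of yesterday's tubes might expose product, but an empty lane would settle little.

Next I need a detection limit for each gene in crab. I will inoculate target-free meat in replicate, tenfold from 1 to 10,000 CFU per portion, enrich and extract it, and score colour, gel and the independent assay side by side. Any gene for which colour falls behind stays on the confirmation list.

For those genes I can try 90 minutes instead of 75, and titrate the dye over 0.03–0.12 mM on weak positives, since excess dye can mask them. Either change needs validating, with fresh negative controls.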